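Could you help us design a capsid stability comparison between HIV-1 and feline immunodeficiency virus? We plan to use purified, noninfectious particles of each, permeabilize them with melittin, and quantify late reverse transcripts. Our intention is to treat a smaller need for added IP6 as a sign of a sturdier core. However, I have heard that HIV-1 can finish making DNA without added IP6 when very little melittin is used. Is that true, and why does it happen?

Yes. Below about 2.5 µg/mL melittin, HIV-1 particles can produce late DNA with no IP6 supplied. The explanation might be a remnant of membrane guarding the core, or openings that admit nucleotides while the packaged IP6 stays inside. For the feline virus, I would anticipate a similar complication and check its dose range separately.

Choosing each dose by yield could make a difference in permeabilization look like a difference between capsids. Start both viruses at about 50 nM capsid protein and test 1, 2.5 and 10 µg/mL melittin, with and without 40 µM IP6 at every level. Include controls omitting melittin and omitting dNTPs, the second to detect plasmid carryover. Measure late products after 16 hours at 37°C.

Look for strong supplemented synthesis and a clear loss without IP6. Purified, envelope-protein-deficient HIV-1 behaves this way at 10 µg/mL, making it the first dose to try if the feline particles show little dependence. Complete both titrations before you credit either virus with the sturdier core.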